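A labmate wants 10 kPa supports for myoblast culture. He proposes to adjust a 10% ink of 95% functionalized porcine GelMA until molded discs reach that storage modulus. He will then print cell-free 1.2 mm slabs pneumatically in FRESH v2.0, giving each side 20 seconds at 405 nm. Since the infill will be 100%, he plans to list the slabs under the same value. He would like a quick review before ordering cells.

This plan will miss its target by more than tenfold. An ink that casts at 10 kPa gives hundreds of pascals when printed under these conditions, full infill included, and the prints swell about twice as much. Pores left by melted bath particles are one possible reason, but weaker curing, dilution or poorly joined filaments might also account for it.

He should tune the process against the prints. From about three batches, he should make printed and molded slabs of equal thickness, expose and rinse them alike, and note the extrusion pressure. After removing the bath, he can read G′ from 8 mm punches on sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s. Longer curing is worth including, and worth adopting if it makes up much of the shortfall.

If flat supports are all he needs, he could culture on the castings, for which the molded value is correct. Otherwise, he should hold the cell order until he has measured the prints, and list them under their own modulus.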